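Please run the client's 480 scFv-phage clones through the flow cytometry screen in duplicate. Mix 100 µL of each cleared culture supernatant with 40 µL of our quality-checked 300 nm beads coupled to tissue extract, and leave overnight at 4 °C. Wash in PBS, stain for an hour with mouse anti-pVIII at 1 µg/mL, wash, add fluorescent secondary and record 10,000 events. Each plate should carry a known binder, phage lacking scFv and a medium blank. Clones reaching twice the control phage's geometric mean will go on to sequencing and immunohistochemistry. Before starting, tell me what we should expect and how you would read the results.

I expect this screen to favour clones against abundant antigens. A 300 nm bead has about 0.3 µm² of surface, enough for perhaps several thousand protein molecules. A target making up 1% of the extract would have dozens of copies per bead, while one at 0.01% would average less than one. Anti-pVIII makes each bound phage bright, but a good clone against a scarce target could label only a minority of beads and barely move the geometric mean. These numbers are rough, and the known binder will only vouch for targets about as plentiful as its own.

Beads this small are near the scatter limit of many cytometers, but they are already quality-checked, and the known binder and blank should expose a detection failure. The phage lacking scFv, however, reports stickiness at just one concentration. Will that baseline serve 480 cultures with different yields? If background climbs with titre, the cutoff could select prolific nonbinders.

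Washing first looks like the protection, and only trying the alternatives shows otherwise. On these beads, background tends to be high at high titre despite a PBS wash, but stays flatter when anti-pVIII goes straight into the unwashed mixture. Support for this is limited, and competition for antibody by free phage is only a proposed cause.

I therefore plan to omit the first wash, stain for the hour and wash before the secondary. One pilot plate will check this by running both orders with control phage at 10^8, 10^9 and 10^10 per mL, alongside the known binder. Given a level baseline and a clear positive, I will screen everything and send twofold clones for sequencing and immunohistochemistry as provisional hits. Some will probably fail on tissue, and negatives may still recognise scarce antigens.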